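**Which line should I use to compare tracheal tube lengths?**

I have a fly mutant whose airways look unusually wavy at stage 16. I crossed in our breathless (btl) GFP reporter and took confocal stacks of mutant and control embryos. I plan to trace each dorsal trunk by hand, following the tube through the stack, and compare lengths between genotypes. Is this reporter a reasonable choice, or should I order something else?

**Best answer**

Most people reach for btl to label trachea, and the weakness of that habit is that the reporter also lights up midline, amnioserosa, lateral ectoderm and endoderm. This matters when embryos are dissociated and sorted for RNA. Brightness alone then decides which cells count, and the profile is a mixture that a midline control cannot make tracheal.

You are tracing a recognisable tube by hand in intact embryos. A glowing patch of amnioserosa adds nothing to that length, so keep your line and measure as planned.

Match the embryos by stage, using gut morphology, and hide the genotypes from whoever does the tracing. Check the voxel calibration, then follow each trunk's centre in three dimensions between the same two branch junctions, since a flat projection shortens a wavy tube. Divide by embryo length to allow for size differences. If you trace both sides, average them so that each embryo contributes one value. Finally, report the difference between genotypes with a confidence interval. This is just the sort of job that btl does well.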